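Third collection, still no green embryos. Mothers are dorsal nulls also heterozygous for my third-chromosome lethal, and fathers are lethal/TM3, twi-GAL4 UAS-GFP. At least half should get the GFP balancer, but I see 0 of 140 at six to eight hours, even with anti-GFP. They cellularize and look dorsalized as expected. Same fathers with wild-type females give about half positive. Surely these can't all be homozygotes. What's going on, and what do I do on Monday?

They aren't all homozygotes. Your marker can't turn on, because twist needs maternal Dorsal for its activation. Embryos from dorsal null mothers make no mesoderm, so twi-GAL4 stays silent and there is no GFP for the antibody to find. Your wild-type cross shows that the balancer is fine.

On Monday, I'd do the following:

- Start rebalancing the lethal over TM3, ftz-lacZ or TM3, hb-lacZ. These respond to anteroposterior patterning, which still operates in dorsalized embryos.
- Cross males with the new balancer to dorsal null females, and stain three to five hour embryos with anti-beta-galactosidase. Confirm that half are positive, and check at six to eight hours too if you need that stage.
- Build the marked balancer into the mothers as well. With only the fathers marked, just half of the negative embryos are lethal homozygotes. With both marked, the negative quarter is the class you want, once DAPI has excluded unfertilized eggs.

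While the stocks are being built, you can identify homozygotes with an antibody or probe for your gene, provided the allele removes the product and maternal supply doesn't mask the loss. Otherwise, use single-embryo PCR after imaging. Keep your fixed collections, since about a quarter of those embryos should already be the genotype you're after.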